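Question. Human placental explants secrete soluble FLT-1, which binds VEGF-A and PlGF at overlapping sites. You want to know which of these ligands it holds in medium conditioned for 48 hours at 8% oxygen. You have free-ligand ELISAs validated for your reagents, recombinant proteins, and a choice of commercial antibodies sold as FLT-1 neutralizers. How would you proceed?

Model answer. The obvious route infers what was bound from what can be set loose. Any such measurement depends on recovery as well as abundance, so a poorly recovered substance seems scarce.

Here recovery depends on the antibody, and a ligand that it cannot dislodge would be wrongly scored as unsequestered. One anti-FLT-1 antibody shows unexplained selectivity of this kind with mouse ligands on a plate. For human proteins it is only a suspicion.

Because a neutralizer can free one ligand and leave its competitor bound, choose the antibody by testing displacement of each. Load immobilized receptor with ligand first, since the reverse order tests only prevention of binding. Incubate for about six hours with titrated antibody or isotype IgG at constant ligand concentration, wash, and detect retained ligand. After background subtraction, the fraction displaced is 1 − (antibody signal / isotype signal). Treat the medium with an antibody that displaces both ligands. If none does, measure the resistant ligand's complexes directly.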